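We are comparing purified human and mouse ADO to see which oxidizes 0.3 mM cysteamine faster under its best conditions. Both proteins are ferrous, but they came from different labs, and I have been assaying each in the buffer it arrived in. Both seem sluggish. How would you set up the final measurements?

Put both in the same buffer and control glycerol, including whatever the stocks contribute. At 55%, glycerol raises mouse ADO's kcat/KM roughly sevenfold, seemingly by helping cysteamine chelate the iron, so mismatched buffers could masquerade as a species difference. Small amounts offer little benefit. Exclude BSA, sucrose and PEG-200, which are inhibitory. The limited evidence covers only mouse, so assay both proteins at 0, 40 and 55%, gently aerated, with enzyme-free controls. Compare initial hypotaurine formation per ferrous enzyme at each matched percentage.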